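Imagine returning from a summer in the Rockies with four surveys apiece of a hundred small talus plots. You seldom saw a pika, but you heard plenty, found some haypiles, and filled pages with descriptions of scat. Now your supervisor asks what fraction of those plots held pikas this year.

Most people would merge everything into detected or not detected. That tends to overestimate occupancy, because stale pellets and misplaced calls become residents. Give calls, scat and haypiles each a true detection probability and a false one. Then sort the individual observations by certainty. Fresh pellets glued together by mucus are unambiguous, while other fresh-looking pellets are ambiguous. So are calls, even though you heard a living animal. Allow no false detections among the unambiguous records, and the plots they confirm let the model tell the two probabilities apart.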